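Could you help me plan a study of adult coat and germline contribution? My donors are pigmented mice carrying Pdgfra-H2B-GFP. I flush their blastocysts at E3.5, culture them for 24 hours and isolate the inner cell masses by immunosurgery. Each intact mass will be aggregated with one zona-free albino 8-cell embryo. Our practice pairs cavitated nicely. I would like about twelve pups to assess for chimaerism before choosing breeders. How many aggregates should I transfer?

Your yield depends chiefly on which side of each inner cell mass (ICM) touches the host. By this age, primitive endoderm covers one face. If it points outward, it stays where trophectoderm should form. Such embryos cavitate and can implant, but expect essentially no pups from them. Your practice pairs therefore tell you little.

1. Find the GFP-positive endoderm under a fluorescence stereomicroscope.
2. In M2 with 300 µg/ml phytohaemagglutinin, turn that face against the blastomeres, with the epiblast pointing away, and nudge until they adhere.
3. Rinse in M2, place each pair in KSOM under oil and recheck its orientation.
4. Culture a pilot batch for 48 hours. Confirm that continuous CDX2-positive trophectoderm encloses all donor cells, with no GFP-positive endoderm on the surface.
5. Transfer subsequent batches after about 24 hours into the oviducts of day-one pseudopregnant females.

Allow for roughly a quarter to a third of correctly oriented transfers reaching term, which means forty to fifty aggregates. That estimate rests on limited evidence, so revise it after your first litters, and assess germline transmission by breeding.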